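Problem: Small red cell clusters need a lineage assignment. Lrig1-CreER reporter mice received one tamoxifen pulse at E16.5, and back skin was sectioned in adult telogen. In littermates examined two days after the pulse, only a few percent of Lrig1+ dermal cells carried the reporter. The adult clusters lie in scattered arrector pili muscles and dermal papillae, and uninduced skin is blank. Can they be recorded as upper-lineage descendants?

Solution: Yes. Equating Lrig1 label with upper dermis becomes misleading after efficient induction, when the trace also takes in plentiful sheath cells, reticular fibroblasts and a few Sca1+ cells among the adipocytes. Here the littermates show that recombination was sparse, and arrector pili and dermal papilla are the main sites expected under those conditions. Score the sections in the normal way. Assign each cluster to its anatomical structure, tally positive structures for each mouse, and report the clusters as descendants of the embryonic upper lineage.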